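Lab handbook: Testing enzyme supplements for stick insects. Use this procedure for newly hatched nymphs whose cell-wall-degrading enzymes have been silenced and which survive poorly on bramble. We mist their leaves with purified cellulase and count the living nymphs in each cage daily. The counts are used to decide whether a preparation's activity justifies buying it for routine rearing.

The usual test compares enzyme with spray solution alone, which credits catalysis with any benefit of eating protein. Nymphs that cannot open leaf cells may gain from even tiny amounts on the surface.

1. Run vehicle, active cellulase, boiled cellulase and ovalbumin, matching protein masses and wetting agent, so that feeding and catalysis can be separated. Add cellobiose to test the product's food value.
2. Pilot both protein controls, because the evidence for partial rescue comes from one beetle species. Failing that, assume survival midway between vehicle and active enzyme.
3. Size groups for the smallest important gap, since halving a gap roughly quadruples the nymphs needed. For survival proportions p₁ and p₂, n ≈ 7.85 × [p₁(1−p₁) + p₂(1−p₂)]/(p₁−p₂)² gives 80% power at two-sided α = 0.05. Multiply by 1 + (m−1)ρ for m cage mates with correlation ρ.
4. Verify activity in spray and gut, and its loss after boiling, because the contrasts depend on both.
5. Fit a cage-clustered Cox model. Judge the purchase by active versus boiled enzyme, since ovalbumin versus vehicle shows what cheap protein achieves.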